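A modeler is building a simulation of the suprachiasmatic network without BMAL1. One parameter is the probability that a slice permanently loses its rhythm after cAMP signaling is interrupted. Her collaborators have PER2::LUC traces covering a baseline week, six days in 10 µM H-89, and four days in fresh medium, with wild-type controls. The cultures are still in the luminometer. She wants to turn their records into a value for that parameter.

Most people would divide the number of silent mutant slices by the number treated. To see what that ratio measures, consider how a slice comes to be silent.

A mutant slice has no cellular clocks to fall back on, so its rhythm requires the coupled network to restart. Following days of H-89, this usually takes two medium changes, perhaps because drug lingers or because fresh medium supplies a needed stimulus. Wild types restart after one, so they cannot reveal the delay, and reversible binding does not prevent it.

Of N initially rhythmic mutants, let a recover after the first change, b only after the second, and c after neither. Then N = a + b + c. The ratio available today is (b + c)/N, whereas persistent suppression is c/N. The error is b/N, and because b typically includes most slices, the simulation could be fitted to near-total loss when little has occurred. Nothing in the present traces separates b from c, so a second washout is required.

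1. Complete three to seven days in the current medium, covering several of each slice's longest baseline cycles, and count a.
2. Shift every insert to a new dish of 1.2 mL warm, drug-free medium with 0.1 mM luciferin. Seal it and record at 36 °C for a week or more.
3. Change wild-type and vehicle controls on the same schedule. Mutants moved into fresh H-89 at both changes, in a further run if necessary, test the effect of handling.
4. Detrend the traces and score recovery as recurring peaks at intervals resembling that slice's own baseline, however irregular. Ignore a solitary peak after transfer.
5. Count b and c, report a/N and (a + b)/N, and give the modeler c/N.

Even c/N is an upper estimate of permanent loss, since later recovery remains possible. The two-change pattern has slender support and no established optimal interval, so let the measured b show how much it matters here.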